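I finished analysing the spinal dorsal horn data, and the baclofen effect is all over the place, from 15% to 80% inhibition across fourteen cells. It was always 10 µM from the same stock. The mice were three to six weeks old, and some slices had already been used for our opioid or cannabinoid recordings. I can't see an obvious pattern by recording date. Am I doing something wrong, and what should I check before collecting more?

Probably not, since dorsal horn cells and their inputs vary considerably in baclofen sensitivity, but check the reused slices first. Lingering cannabinoid or lasting opioid effects can occlude baclofen, because the receptors share downstream pathways.

Plot inhibition by prior drug exposure. If fresh slices cluster and reused ones respond less, use one slice per experiment and clean the lines after cannabinoids. If fresh slices scatter too, sort by lamina, cell type and input (A or C fibre), then age, treating patterns in fourteen cells as leads only. Also check for drifting baselines, access resistance changes above 20% and measurements taken before the plateau.

For the next batch, use fresh slices, one lamina and a narrower age range, and reverse with 2 µM CGP 55845. Variation that survives this is probably biological.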